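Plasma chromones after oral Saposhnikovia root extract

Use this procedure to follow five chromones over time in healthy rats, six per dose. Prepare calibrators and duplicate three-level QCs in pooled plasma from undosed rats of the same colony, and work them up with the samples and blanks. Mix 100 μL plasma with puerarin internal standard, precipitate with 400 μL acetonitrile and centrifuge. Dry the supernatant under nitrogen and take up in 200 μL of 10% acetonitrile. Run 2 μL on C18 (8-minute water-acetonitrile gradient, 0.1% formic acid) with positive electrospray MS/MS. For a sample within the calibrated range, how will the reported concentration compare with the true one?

The reported concentration comes from a chromone-to-puerarin area ratio read against plasma calibrators, so I am looking for anything that changes that ratio in samples without changing it in the calibrators.

Acetonitrile removes most protein but leaves salts and phospholipids, which can alter electrospray response. Puerarin will not coelute with all five chromones, so I cannot count on it to correct suppression at every retention time. However, the calibrators contain plasma from the same colony and receive the same workup. If that plasma suppresses a chromone by, say, 30%, it lowers the calibration slope equally, and the calculated concentration is unchanged.

What matters is therefore how far an individual rat differs from the pool, and that would need to shift the ratio by more than roughly 15% to exceed ordinary assay tolerance. That seems unlikely in healthy colony mates. Each injection represents only about 1 μL of plasma, salts elute near the front, and most phospholipids are retained longer than these chromones. The pooled QCs cannot reveal differences between rats, but I see little reason to expect large ones.

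Dosed plasma also contains compounds absent from the pool. A glucoside or glucuronide could lose its sugar in the source and register as the aglycone. It would have to coelute to inflate the result, though, and these more polar conjugates normally emerge earlier on a C18 gradient.

I expect the reported concentration to be close to the true one, roughly within 15%, or 20% near the lower quantification limit, with no substantial bias in either direction. With acceptable QCs and clean blanks, I would report it without any matrix correction.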